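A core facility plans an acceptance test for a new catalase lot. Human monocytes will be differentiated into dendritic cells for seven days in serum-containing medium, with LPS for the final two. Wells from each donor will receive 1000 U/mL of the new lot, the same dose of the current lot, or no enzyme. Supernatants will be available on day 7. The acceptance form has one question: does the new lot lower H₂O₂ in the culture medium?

Most people would begin with an Amplex peroxidase assay on the supernatants, and that is the right choice here.

Such a reading misleads when it is used to infer conditions inside the cells or to explain their phenotype. In cultures like these, catalase lowers medium peroxide by roughly a third while the intracellular oxidant signal increases by roughly 60%. Explaining a change in CD86 would therefore call for cell staining and oxidant-suppressing treatments. The acceptance form asks only about the medium, which the supernatant assay measures directly.

The analysis will proceed as follows.

1. Set the acceptance margin before reading any plates, using the assay's repeatability and the current lot's performance. Expect a partial fall in peroxide.

2. Keep seeding density, medium volume, serum batch and feeding times equal across conditions, with replicate wells for each donor.

3. Collect the day 7 supernatants, spin out the cells and assay promptly. Keep the delay the same for all samples, since catalase remains active after collection.

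4. Run fresh H₂O₂ standards and blanks in matching medium without catalase. Subtract the blank, confirm that samples fall within the usable range, and convert fluorescence to concentration.

5. Average the replicate wells. For each donor and lot, calculate the percentage reduction as 100 × (1 − treated concentration / untreated concentration).

6. Summarize the reductions across donors with a mean and confidence interval. Use the current lot as the positive control, and repeat the run if it fails to lower peroxide.

7. Record the result as a change in medium H₂O₂.

Accept the new lot if its reduction meets the preset margin, using the supernatant measurements alone.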